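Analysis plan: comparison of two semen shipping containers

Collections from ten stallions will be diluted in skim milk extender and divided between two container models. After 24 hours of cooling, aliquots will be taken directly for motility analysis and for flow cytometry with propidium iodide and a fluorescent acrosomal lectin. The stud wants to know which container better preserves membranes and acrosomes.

Cytometric percentages come from gated single cells, so they represent the sample when live and dead sperm enter the gate equally. That fails in capacitating media, where motile sperm agglutinate and must be viability-stained, fixed and dispersed. These samples remain in milk extender, where such agglutination is not expected, so ordinary live staining is appropriate.

We will stain unfixed aliquots, gate single sperm, and calculate membrane-intact and acrosome-reacted percentages. Containers will be compared using within-stallion differences with 95% confidence intervals, and total motility will be reported alongside.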